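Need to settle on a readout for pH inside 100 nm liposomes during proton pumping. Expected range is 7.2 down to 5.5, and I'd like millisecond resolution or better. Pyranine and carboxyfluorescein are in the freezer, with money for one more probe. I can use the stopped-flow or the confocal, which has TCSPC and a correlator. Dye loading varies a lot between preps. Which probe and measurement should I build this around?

Build it around excitation ratios in the stopped-flow, and spend the money on fluorescein dextran of about 10 kDa. Its pKa near 6.4 sits in the middle of your range, the dextran keeps it inside, and the ratio cancels loading differences.

Encapsulate at 2 to 5 mg/mL with freeze-thaw cycles before extrusion, then remove external probe on Sepharose CL-4B. Start around 0.1 mg/mL lipid, excite at 490 and 440 nm in consecutive shots, and collect above 515 nm. Average five to ten shots each and subtract blanks of unlabelled liposomes, since scatter matters in the weak 440 nm channel. Calibrate each prep from pH 5 to 8 in potassium buffer with about 1 µM each of nigericin and valinomycin. Clean thoroughly afterwards, because ionophores stick to tubing.

Carboxyfluorescein covers the same range and is fine for pilot runs, but leaks faster as the pH falls. Pyranine is well retained and would be better if only the initial rate matters, though it loses sensitivity below about 6.2.

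Your time limit will be the mixer's dead time, usually 1 to 2 ms. To beat that, trigger with light or a caged substrate if your pump allows it. I'd skip the confocal, as neither lifetime fits nor correlation curves get enough data in a millisecond without many repeats.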